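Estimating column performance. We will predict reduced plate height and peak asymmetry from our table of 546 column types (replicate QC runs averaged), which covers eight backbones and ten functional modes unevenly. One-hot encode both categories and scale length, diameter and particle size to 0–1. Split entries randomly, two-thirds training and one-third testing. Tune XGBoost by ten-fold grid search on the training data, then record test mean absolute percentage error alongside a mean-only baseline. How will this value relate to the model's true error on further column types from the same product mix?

The split leaves 364 column types for training and 182 for testing. Replicates are averaged beforehand, so runs of one type cannot appear on both sides, and tuning uses only the training set. Scaling before splitting would be harmless because trees depend on the ordering of values.

The first concern is a lucky or unlucky split. If individual absolute percentage errors have a standard deviation similar to their mean, the standard error of the test average is that mean divided by the square root of 182, or roughly 7% of its value. A reported error of 10% would then have a rough 95% interval of 8.5% to 11.5%. This variation has no preferred direction and would matter only if the model barely beat the baseline.

Uneven coverage is the second concern. Rare backbones or modes may be predicted poorly, while common ones benefit from close relatives in training. However, further types from the same mix will have rare categories and close relatives in about the same proportions, so the random split reproduces the intended use. Rare types would need extreme errors to move the overall average substantially.

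The test value should therefore be an approximately unbiased estimate of the fitted model's true error on further column types from this mix, probably within roughly 15% of its own value for each outcome. Bootstrapping the 182 test errors will give a more specific interval. The estimate applies to type averages, and errors for individual columns or entirely new chemistries would probably be larger.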